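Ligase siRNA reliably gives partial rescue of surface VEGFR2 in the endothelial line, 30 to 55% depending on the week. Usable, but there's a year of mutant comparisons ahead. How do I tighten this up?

For a year of comparisons, I'd knock out the ligase with CRISPR, since variable siRNA delivery is the likeliest cause of that spread. Electroporate Cas9 ribonucleoproteins to make pools with two independent guides and a non-targeting control, avoiding clonal differences in VEGFR2. Confirm protein loss and reversal by wild-type add-back, then freeze plenty of early vials. If knockout impairs growth, use inducible CRISPRi or shRNA.

Introduce mutants by low-copy lentivirus at matched expression, making any ligase constructs guide-resistant, and normalise to wild type in every run. Fix the passage range, confluence, starvation time and detachment method, since all affect surface VEGFR2.

While building the lines, compare knockdown with rescue across your siRNA runs. If rescue stays partial despite near-complete depletion, another pathway probably contributes, and knockout may give a steadier but still partial effect.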